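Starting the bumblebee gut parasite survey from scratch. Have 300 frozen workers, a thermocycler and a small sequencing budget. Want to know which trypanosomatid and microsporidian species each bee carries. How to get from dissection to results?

I'd extract each gut individually, screen by PCR and Sanger sequence selected positives. Try 20 bees first.

- Dissect barely thawed bees, taking the midgut, hindgut and Malpighian tubules, plus some fat body for Nosema bombi. Bleach and rinse tools between bees, and keep carcasses for identification.
- Bead-beat to crack spores, digest with proteinase K and extract by column or, more cheaply, salting out. Include a blank per batch.
- Amplify a bee gene to check each extract, retrying failures at 1:10 to relieve inhibition.
- Run separate small-subunit rRNA screens for trypanosomatids and microsporidia using published broad-range primers. Start with 2 µL of DNA in 20 µL and 35 cycles, with positive and no-template controls.
- Type positives with published species-specific PCRs for Crithidia bombi, C. expoeki, and Nosema (Vairimorpha) bombi, ceranae and apis. This catches mixed infections that Sanger sequencing can miss.
- Sequence five to ten positives per species, plus everything untyped, using gGAPDH for trypanosomatids and small-subunit rRNA for microsporidia. Compare them with well-documented GenBank references.

If positives are few, simply sequence them all and check for double peaks. If many are mixed or untyped, one pooled, barcoded amplicon run may be cheaper.

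Save a little homogenate before bead beating for microscopy at 400×. PCR also detects swallowed spores, so seeing abundant spores helps support true infection.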